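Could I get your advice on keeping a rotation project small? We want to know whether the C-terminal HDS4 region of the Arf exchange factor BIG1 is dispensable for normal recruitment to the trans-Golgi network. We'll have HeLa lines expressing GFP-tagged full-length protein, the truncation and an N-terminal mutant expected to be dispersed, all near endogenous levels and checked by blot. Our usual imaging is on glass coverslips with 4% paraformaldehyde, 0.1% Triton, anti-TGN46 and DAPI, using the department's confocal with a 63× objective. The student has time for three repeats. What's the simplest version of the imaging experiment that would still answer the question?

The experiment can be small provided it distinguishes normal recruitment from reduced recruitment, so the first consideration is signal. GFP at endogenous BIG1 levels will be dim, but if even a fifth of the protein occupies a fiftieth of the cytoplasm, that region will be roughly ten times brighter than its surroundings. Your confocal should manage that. But will that contrast be the same after fixation and Triton? If much of the protein is cytosolic and some washes out, a small bound remnant could look like normal recruitment. The N-terminal mutant cannot exclude this, since a protein with no surviving bound pool would look dispersed either way.

Which way processing actually errs can't be predicted from your protocol. Experiments imaging peripheral membrane proteins both ways have found that a poorly targeted truncation can look normal once fixed, even beside visibly dispersed mutants, and that real targeting can also vanish. The evidence is limited and differs between labs, so your own constructs need checking.

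I would do the three repeats live, in glass-bottom dishes at 37°C, marking the Golgi region with BODIPY TR ceramide. For 20 to 30 cells per line, draw the mask from the marker alone and divide background-subtracted GFP inside it by whole-cell GFP. Stain one set afterwards for TGN46, to confirm the compartment and see what processing changes. Call HDS4 dispensable in these cells only if the truncation's live share matches full length.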